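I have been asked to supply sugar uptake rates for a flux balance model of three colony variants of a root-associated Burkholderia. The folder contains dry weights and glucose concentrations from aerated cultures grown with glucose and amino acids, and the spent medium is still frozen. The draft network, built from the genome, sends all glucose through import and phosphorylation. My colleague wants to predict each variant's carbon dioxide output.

Glucose can almost vanish while most of its carbon stays outside the cells as gluconate, even without an annotated glucose dehydrogenase. The share differs among variants and is used later, so glucose slopes could make my model respire carbon that was still in the flask.

I will assay the frozen series and calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Each interval's net carbon uptake rate is six times the fall in S, divided by elapsed hours and mean dry weight per litre. Glucose alone only caps cumulative consumption.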